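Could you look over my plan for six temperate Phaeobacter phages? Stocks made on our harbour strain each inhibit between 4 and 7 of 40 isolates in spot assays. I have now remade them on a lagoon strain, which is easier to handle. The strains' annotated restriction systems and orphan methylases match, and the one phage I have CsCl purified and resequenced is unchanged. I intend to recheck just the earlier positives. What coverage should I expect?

Retest all 40 isolates with the harbour and lagoon stocks side by side. The earlier negatives are where any gain would appear, and a new production strain can turn a phage that inhibits a handful into one that inhibits most of a panel. Your checks cannot exclude this. Methylation is the leading suspect, though evidence is thin, and none of them measures it.

1. Equalise titres, spot in triplicate and score zones as clear, turbid or absent.
2. For now, allow for severalfold change either way, including coverage of 25 or more isolates. Run two phages first and use their shifts to refine expectations for the others, remembering that some may stay narrow.
3. For each pair, calculate Dice similarity: twice the shared positives divided by the sum of both stocks' positives.
4. Where a pair disagrees, purify both and retest to exclude soluble inhibitors. Sequence both for mutations and stray prophages.
5. Plate dilutions on new positives, because strong spots can clear without replication.
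6. Passage each stock through the opposite strain. If coverage follows the latest producer, the effect is reversible and non-genetic.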